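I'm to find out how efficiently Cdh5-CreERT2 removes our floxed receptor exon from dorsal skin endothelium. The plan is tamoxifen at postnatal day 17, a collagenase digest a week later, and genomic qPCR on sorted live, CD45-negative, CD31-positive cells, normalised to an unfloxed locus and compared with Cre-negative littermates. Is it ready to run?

Uneven DNA yield is the obvious worry, but the reference locus corrects for that.

I'm also trusting one promoter to define a cell type, and in a new tissue such labels can take in strangers. CD14, used to discard monocytes, also discards some real T cells in liver. Here the strangers include perineurial cells, which express VE-cadherin and recombine with this driver. Receptor loss in them can alter nerve branching, so assigning a nerve phenotype would take a driver that separates sheath from vessel.

To mislead me, though, those cells must contribute to what I measure. Perineurium is CD31-negative, and my DNA comes from the CD31-positive gate. The sheaths may well lose the exon, but that can't change the fraction lost in endothelium. I'll run the sort and qPCR as written, and report endothelial deletion efficiency.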